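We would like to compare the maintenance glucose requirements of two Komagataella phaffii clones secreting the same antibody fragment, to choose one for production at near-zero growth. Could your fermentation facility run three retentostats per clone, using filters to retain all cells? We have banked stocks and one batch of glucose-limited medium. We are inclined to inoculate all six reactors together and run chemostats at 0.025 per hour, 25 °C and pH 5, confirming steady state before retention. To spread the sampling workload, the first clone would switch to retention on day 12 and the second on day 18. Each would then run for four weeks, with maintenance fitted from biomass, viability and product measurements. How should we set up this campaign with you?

Starting from banked stocks and one medium batch gives both clones the same beginning, so what matters is what happens to them afterwards. At 0.025 per hour, each reactor turns over 0.6 volumes a day. Day 12 therefore allows about seven volume changes, enough for a conventional steady state, so residual batch medium is no concern.

The cells, however, carry their history into retention. With a doubling time of about 28 hours, the first clone would have spent roughly ten generations under glucose limitation and the second nearly sixteen. Five extra generations would hardly let a rare mutant take over, since a 10% advantage improves its odds only about 1.4-fold. But K. phaffii can also adapt without mutation. Prolonged slow growth can switch cells towards elongated, pseudohyphal and adhesive forms, and that change can persist. Steady biomass and off-gas readings would not exclude it.

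Once the filters are engaged, growth slows sharply and nothing washes out, so whichever population you have at the switch is largely the one you keep. A different share of altered cells could affect wall growth, sampling, filter fouling and glucose demand, all of which reach the maintenance estimate. Because every reactor of the second clone would be six days older, replication could not separate that effect from a true clone difference. I cannot predict its size, but two similar clones may differ by little enough for it to reverse your ranking.

Dead cells also stay behind the filter and would make maintenance per gram look too low, but your viability measurements already deal with that.

I would run the six retentostats, staggering the inoculations so that every culture reaches retention at the same age. Start three pairs, each containing one reactor of each clone, on days 0, 3 and 6, and switch each pair after twelve days, with steady state confirmed. Then run four weeks and compare the clones within pairs. I am confident this removes the bias while still spreading your sampling.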